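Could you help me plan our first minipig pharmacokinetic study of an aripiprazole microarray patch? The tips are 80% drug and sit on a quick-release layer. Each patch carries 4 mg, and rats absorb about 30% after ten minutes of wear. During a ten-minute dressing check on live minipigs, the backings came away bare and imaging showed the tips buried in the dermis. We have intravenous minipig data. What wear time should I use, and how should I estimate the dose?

Keep your ten minutes. Wear time becomes a problem when tips rich in poorly soluble drug must hydrate slowly before they can leave the backing. In living minipig skin that can take days, and a rodent schedule then pulls most of the dose back out. Your dressing check shows that your tips have already separated and lodged in the dermis of the target species. Leaving an empty backing on for longer would add nothing, so you do not need extra wear-time groups.

1. Use the same patch, application force, body site and dressing as in that check.
2. Plan around the rat value with a modest allowance for poorer insertion. Assuming 20–30% absorption gives 0.8–1.2 mg per patch. Use this provisional figure to choose the number of patches and the assay range, leaving room for the low concentrations that slow release produces.
3. Remove the patches at ten minutes and inspect them as routine quality control. Assay the backings, dressings and skin wipes. The load minus this residue is an upper bound on absorption, because deposited drug may stay in the skin.
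4. Collect plasma before dosing, several times on the first day, daily for a week, and then weekly until the terminal decline is clear.
5. Calculate the area under the plasma curve, or AUC. The absorbed fraction is F = (patch AUC / loaded dose) / (intravenous AUC / intravenous dose). Multiply F by the total load to get the milligrams absorbed.
6. At the end, assay the application sites for unabsorbed drug. If much remains, report your result as absorption up to that day.

Take the duration of exposure from the minipig curves themselves, since a buried depot may release at different rates in different species.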